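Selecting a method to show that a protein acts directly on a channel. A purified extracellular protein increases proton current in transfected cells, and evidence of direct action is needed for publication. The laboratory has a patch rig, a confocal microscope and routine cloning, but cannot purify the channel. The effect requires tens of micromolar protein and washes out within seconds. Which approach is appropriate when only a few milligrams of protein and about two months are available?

Use outside-out patches with local application of the protein, then look for channel mutations that remove the response. An effect that survives excision argues against cytosolic signalling, and dependence on extracellular residues points to the channel itself. Pull-downs are a poor choice because such a short-lived complex would dissociate during washing.

First, spend a week checking two artefacts. For buffer carryover, dialyse the protein against the bath solution and test the final dialysate. Tens of micromolar protein can also mimic activation by binding trace zinc, which inhibits proton channels. Compare plain bath, protein, 1 mM EGTA and both together at matched pH and free calcium and magnesium. An effect that survives EGTA argues against metal removal, but losing it is inconclusive, because EGTA or EDTA alone can shift activation far enough to mask a direct activator. Keep your main bath chelator-free and make the mutants either way.

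Protein supply is the main constraint, since 50 µM of a 50 kDa protein is 2.5 mg/mL. Apply it from a puffer pipette holding 10 to 20 µL, and measure the concentration dependence, activation shift and washout in at least five patches. Use about 100 mM pH buffer on both sides. If patch currents are too small, whole-cell recording without ATP or GTP is a weaker but useful substitute.

In weeks two to six, test six to ten extracellular loop mutants, or chimeras with an insensitive orthologue. The convincing mutant loses the response while retaining normal gating and zinc sensitivity. Include one that binds zinc poorly, such as human Hv1 H140A, where an undiminished response argues against zinc removal. Leave the last fortnight for replicates.

If reviewers require evidence of association, add confocal FRET between the tagged channel and labelled protein, with the unresponsive mutant and an unrelated membrane protein as controls. Free labelled protein gives a high background at these concentrations, so a fluorescent, membrane-tethered version may work better and uses none of your stock.

Together, these results support direct action, although formally excluding an accessory partner would require reconstitution.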